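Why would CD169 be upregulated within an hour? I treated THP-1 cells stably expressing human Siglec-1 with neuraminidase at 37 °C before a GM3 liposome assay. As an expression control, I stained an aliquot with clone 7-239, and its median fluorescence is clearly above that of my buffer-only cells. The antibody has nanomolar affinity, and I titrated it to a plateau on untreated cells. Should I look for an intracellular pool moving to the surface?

**Best answer:** Suspect unmasking first. A cell's own sialic acids can hide Siglec-1 from 7-239 despite nanomolar affinity, and a plateau does not prove complete labeling. Removing them raises staining without adding receptor.

Stain separate tubes from both treatments with 7D2, which also blocks ligand binding but is much less affected. For each clone, divide the treated median by the buffer-only median after subtracting background. If only 7-239 rises appreciably, access has improved, and 7D2 should be your expression control. The evidence comes from one engineered line, so confirm the pattern in yours.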